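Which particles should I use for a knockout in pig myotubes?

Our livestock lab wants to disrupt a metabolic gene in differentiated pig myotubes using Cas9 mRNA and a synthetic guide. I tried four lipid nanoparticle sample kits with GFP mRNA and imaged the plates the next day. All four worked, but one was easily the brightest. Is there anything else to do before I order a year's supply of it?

Best answer: Hold the order until you have tested all four with your editing RNAs. Your images show how well each kit delivers a single short message. A knockout needs the much longer Cas9 message and a small guide to function together, and that change of cargo can put a kit with a severalfold GFP advantage behind a dim one.

Buy small amounts and load each with Cas9 mRNA and the same chemically modified guide at 1:1 by mass. A starting dose borrowed from neurons is 125 ng total RNA per 20,000 cells in 100 µL, which may need adjusting for fused myotubes. Add a lower dose, since saturation can hide differences, and use at least three wells per condition.

Sequence the target after roughly two weeks, because indels may build slowly in nondividing cells. Compare mean indel fractions as ratios at the same dose and day, and check survival. Repeat with new particles and a new differentiation before ordering. If the gap is within batch variation, let toxicity and price decide.

The evidence for reversed rankings is slim and comes from human neurons, so your brightest kit may still win.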